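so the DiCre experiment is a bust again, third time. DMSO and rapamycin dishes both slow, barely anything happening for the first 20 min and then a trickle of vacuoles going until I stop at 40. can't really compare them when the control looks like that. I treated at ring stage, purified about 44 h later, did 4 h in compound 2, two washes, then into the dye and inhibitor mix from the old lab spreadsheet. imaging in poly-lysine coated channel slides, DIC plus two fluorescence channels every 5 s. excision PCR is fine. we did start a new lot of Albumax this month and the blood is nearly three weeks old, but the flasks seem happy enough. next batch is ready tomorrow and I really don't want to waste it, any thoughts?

With the control slow too, my best bet is the inhibitor in that mix, if it is E64. Besides blocking the final rupture, it can delay and spread out vacuole rupture, and may hide a difference between your dishes. Not every lab sees this, so check it in the pilot below. For timing, make the mix fresh without E64, keeping a separate dish with 50 µM to score whether poration happens. Recalculate the spreadsheet too, checking for no compound 2 and under 0.5% total solvent.

The cells may also be too cool. Prewarm the washes, mix and slide, give the stage and objective an hour at 37°C, and check with a probe. Add a third quick wash to clear compound 2. Two fluorescence channels every 5 seconds can also stall egress, so keep DIC at that rate and take fluorescence every 30 to 60 seconds. That will miss most poration without E64, so use host rupture time as its upper bound.

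Young schizonts would give the same trickle. Smear before purifying and go by the appearance of segmenters rather than the clock, then check that most are segmented before washout. Albumax and blood are less likely with healthy flasks, though either could slow maturation.

Tomorrow, spend a little of the DMSO sample on a pilot while the rest stays in compound 2. Wash it, split it between plain medium and your mix with and without E64 in tubes at 37°C, load some of each on the slide, and compare vacuole rupture at 20 minutes, counting burst cells too. If only the E64 samples lag, that is your cause. If only the slide is slow, blame temperature, light or the channel. If both mixes are slow, replace the dyes. If everything is slow, suspect maturity or washout. Should the slide still fail, timed smears from warm tubes without E64 will give you the DMSO and rapamycin comparison.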